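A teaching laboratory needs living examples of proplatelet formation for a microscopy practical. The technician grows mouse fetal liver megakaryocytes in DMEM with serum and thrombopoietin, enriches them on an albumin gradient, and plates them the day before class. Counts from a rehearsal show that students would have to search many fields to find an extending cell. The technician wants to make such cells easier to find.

Because extension occurs almost exclusively in G1, the extending fraction is approximately M × G × P. Here M is the mature fraction, G is the share of those in G1, and P is their chance of extending. Serum supports M, but retaining it apparently lowers G. Therefore, mature cells in serum, then wash and transfer them into warm, serum-free DMEM immediately after enrichment, scoring over 24 hours. Even marrow cells respond without their usual hirudin. Laboratories disagree about the benefit, so compare viable extending-cell counts in both media across three preparations.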